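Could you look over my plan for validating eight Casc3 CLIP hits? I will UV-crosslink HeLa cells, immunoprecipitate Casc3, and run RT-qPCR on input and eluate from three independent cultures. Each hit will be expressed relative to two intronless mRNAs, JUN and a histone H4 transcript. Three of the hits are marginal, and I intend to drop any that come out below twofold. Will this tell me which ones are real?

An eluate contains RNA attached to Casc3 plus RNA carried along nonspecifically. Your ratio assumes that JUN and H4 arrive only by the second route. Yet human intronless RNAs, as a class, crosslink to Casc3 above control levels, though less than spliced RNAs do. A reference enriched threefold would turn a fourfold hit into a reject. Labs get differing results here, and your pair could be fine.

Add a matched irrelevant-antibody IP for each culture. For every amplicon in both IPs, calculate percent input as 100 × f × 2^(Cq_input − Cq_IP), where f is input volume over IP lysate volume. Divide Casc3 recovery by control recovery, and report both. If a reference is enriched, see whether Casc3 depletion lowers its recovery, and first try scoring each hit against its own control value.

In that event, you could safely write that the reference "was recovered above control, probably reflecting low-level occupancy." Claiming that it "carries an assembled exon junction complex" would go too far, since fleeting contacts or unannotated splicing could contribute. Keep all eight hits until the references are checked.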